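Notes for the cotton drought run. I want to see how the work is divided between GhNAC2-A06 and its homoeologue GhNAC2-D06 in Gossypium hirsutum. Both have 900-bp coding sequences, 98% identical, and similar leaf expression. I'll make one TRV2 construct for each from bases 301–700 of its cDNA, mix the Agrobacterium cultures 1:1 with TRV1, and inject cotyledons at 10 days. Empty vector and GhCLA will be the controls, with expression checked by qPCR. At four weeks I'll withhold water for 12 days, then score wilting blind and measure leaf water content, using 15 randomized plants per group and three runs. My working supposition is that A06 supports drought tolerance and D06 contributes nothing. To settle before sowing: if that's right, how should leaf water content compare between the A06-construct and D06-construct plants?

I'll imagine the run finishing with bleached GhCLA plants, healthy empty-vector plants and a qPCR showing that each intended target went down, yet giving the wrong division of labour. What could those checks miss? They show that silencing worked, but none necessarily shows that it was confined to one homoeologue.

The insert is processed into small RNAs of about 21–24 nucleotides, which act on any sufficiently matching transcript. At 98% identity, I expect only about eight differences in the 400-base fragment. Even if they were evenly spaced, they would leave identical stretches of over 40 bases, and roughly 60% or more of the possible 21-mers would match both copies perfectly. Many of the rest would tolerate their single mismatch. For specificity, I would need differences every few bases along the insert, and the entire coding sequence has only about 18. Cross-silencing is therefore close to certain.

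Would qPCR reveal it? Shared primers would report the combined fall, and copy-specific primers used only for the intended target would look equally reassuring. I would need to measure both copies in both groups, using validated discriminating assays outside the insert.

So, if the supposition is right, I expect leaf water content to be about the same in A06-construct and D06-construct plants, with both lower than empty vector and both wilting more. The D06 construct will knock down A06 as well, making an irrelevant D06 appear necessary. The same result would follow if only D06 mattered or if both contributed.

Before sowing, I would treat these constructs as a test of the pair's joint function. To separate them, I would look for sufficiently divergent untranslated regions and verify that each new construct spares the other copy. Failing that, I would use homoeologue-specific CRISPR mutants, comparing each single mutant with the double.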